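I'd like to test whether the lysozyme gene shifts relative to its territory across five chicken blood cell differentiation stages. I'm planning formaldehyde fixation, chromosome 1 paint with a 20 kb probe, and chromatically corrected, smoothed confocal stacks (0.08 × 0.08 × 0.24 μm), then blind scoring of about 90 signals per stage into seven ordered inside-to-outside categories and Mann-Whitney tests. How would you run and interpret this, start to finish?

The territory serves as the ruler, so it must be preserved and displayed comparably. All five stages should be fixed and hybridized in parallel without drying, with channel registration checked on beads and one smoothing and thresholding rule applied throughout. Categories should be defined beforehand and scored through the full coded stacks.

Seven categories might seem fine enough to manufacture differences, since neighbouring ones may approach the optical resolution. However, Mann-Whitney uses only their order, and blind confusion between neighbours mainly weakens a real shift. A false shift would require errors running in different directions between stages, which the number of categories does not itself produce. Collapsing to inside, border and outside is an easy check.

Territory shape is less certain to cancel. Chromatic error is shared between stages, but a smaller or more dispersed territory puts more of its DNA near a border. That would still be a change in relative position, although it need not be specific to lysozyme. Recording territory volume and texture, and varying the threshold modestly, will show whether this matters. Boundary uncertainty could move a signal by a category, but hardly from core to exterior.

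The plan can therefore run as proposed. Plot the five distributions, use tie-corrected Mann-Whitney tests adjusted for the planned comparisons, account for two alleles sharing a nucleus, and report the probability that a signal from one stage lies farther out than one from another. A consistent shift shows changed position relative to the painted territory. Attributing it to lysozyme transcription would require expression data and a control locus.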